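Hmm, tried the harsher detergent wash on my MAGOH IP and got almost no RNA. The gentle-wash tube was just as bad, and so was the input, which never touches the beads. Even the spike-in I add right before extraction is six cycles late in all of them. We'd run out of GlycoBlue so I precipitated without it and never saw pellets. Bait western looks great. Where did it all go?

It most likely went out with the precipitation supernatant or ethanol wash. Small amounts of RNA precipitate poorly without carrier, and invisible pellets are easily lost. Six cycles is roughly a 60-fold drop, and seeing it in the spike-in and input puts the problem at extraction or later. With that western, the IP is probably fine.

Next time, add 10 to 20 µg of RNase-free glycogen or linear acrylamide. Use 0.3 M sodium acetate and 2.5 volumes of ethanol, or an equal volume of isopropanol for a TRIzol aqueous phase. Chill for at least an hour at -20°C, spin at full speed for 30 minutes at 4°C with the hinges outward, and wash gently with 75% ethanol. If you can't borrow carrier, use a low-input RNA cleanup column.

Before repeating the IP, extract spike-in alone with and without carrier, and put an equivalent amount straight into the RT. If carrier rescues it, you have your answer. If the direct sample is also late, replace the spike-in aliquot and RT reagents. A tenfold dilution of your existing RNA should come up about 3.3 cycles later, and a much smaller shift suggests inhibition by phenol or ethanol.

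If you kept the supernatants, add carrier, chill and spin again, as the RNA may be recoverable. The harsher wash still needs a fair test.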